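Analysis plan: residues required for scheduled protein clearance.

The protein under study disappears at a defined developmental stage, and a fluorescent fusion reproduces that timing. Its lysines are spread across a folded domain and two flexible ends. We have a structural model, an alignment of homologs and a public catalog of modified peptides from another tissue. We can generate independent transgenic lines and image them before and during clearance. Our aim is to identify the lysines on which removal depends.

The first constructs will carry few substitutions. A domain with all its lysines changed to arginine can be cleared on time even when one of those changes alone would stabilize the protein. Pursuing only the domains that score positive could therefore discard the answer, and extra lines would repeat the error.

1. We will rank lysines by observed ubiquitination, accepting evidence from the other tissue. Conservation and surface exposure will serve as weaker substitutes.
2. Leading candidates will be changed to arginine individually and as one small set, with minimal changes per folded domain. If there are only about ten candidates and no useful ranking, each will be tested alone.
3. Candidates within any negative block will remain eligible alongside those elsewhere. Lysine-free variants and their add-backs will not be used to exclude sites.
4. Each variant's abundance will be compared with wild type before clearance and in cells that normally keep the protein. Loss of an already dim variant will be treated as uninformative. Normal brightness will not rule out a hidden effect.
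5. For each sequence-verified line, we will report stage-matched cells retaining signal divided by stage-matched cells examined. Persistence confined to a few lines will be distrusted. Expression in reproductive tissue will be inducible, since stable variants can abort plant gametophytes.
6. A positive set will be split into the suspected site and all the others. Persistence with only the former will localize the effect. If every single mutant fails, small combinations will test redundancy.
7. We will check localization and, for a chromatin protein, photobleaching recovery to exclude tighter binding. We will call a residue a ubiquitin acceptor only with direct biochemical evidence.

Evidence for this masking is narrow, and its frequency and mechanism are unknown. Comparing any stabilizing single mutant with its whole-domain counterpart will show whether it occurs here.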